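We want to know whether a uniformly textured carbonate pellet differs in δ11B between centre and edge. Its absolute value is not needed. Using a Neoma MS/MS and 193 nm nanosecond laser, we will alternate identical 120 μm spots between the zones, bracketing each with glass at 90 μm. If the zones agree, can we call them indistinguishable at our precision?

Best answer: Drift is the obvious worry, but alternating and bracketing take care of it.

Your pellet and glass are ablated differently, which can leave an error that calibration misses. On this instrument, using the wider beam on carbonate raises δ11B, where older instruments show a drop. Absolute values therefore call for matching diameters, in preference to matching ablated mass.

To mislead you, though, that shift would have to differ between zones. You have one material, one texture and one sample spot size, so it should be common to both, and it disappears on subtraction.

So yes. Run it as planned, and report the centre-minus-edge difference with its uncertainty, which holds even if both zones read high.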